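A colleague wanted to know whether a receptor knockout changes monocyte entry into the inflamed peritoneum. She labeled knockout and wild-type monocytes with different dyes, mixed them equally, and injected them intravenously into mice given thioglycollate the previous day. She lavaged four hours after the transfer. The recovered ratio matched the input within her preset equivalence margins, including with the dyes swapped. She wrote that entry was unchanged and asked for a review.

Rejecting this as another uninformative equal count would be a mistake. That worry applies after days of accumulation, when slow emigration may disguise slow recruitment, and it calls for an LPS exit test plus transwells. Her labeled cells started outside the cavity and had only four hours to arrive, leaving little opportunity for departure to compensate. Their numbers therefore reflect entry, which was her question.

She should keep the usual analysis: divide each recovered ratio by the input ratio, average the logarithms across mice, and report the back-transformed estimate and interval. Her conclusion about entry stands.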